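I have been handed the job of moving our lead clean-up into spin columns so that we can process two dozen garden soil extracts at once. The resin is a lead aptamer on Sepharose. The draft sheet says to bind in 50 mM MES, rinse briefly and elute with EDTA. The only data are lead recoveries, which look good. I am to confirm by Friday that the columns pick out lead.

Those recoveries cannot tell me that, because in MES even unrelated DNA holds divalent metals. I need to suppress that background. I will condition and load in cold 5 mM MgCl₂ alone at pH 6.0, then wash with 5 mL per 30 mg of resin over several spins. Poly-T resin gets identical treatment, and I will measure lead, cadmium and cobalt in every fraction. I want roughly 80% lead recovery against 10% on poly-T, with the competitors washed out. Those are cartridge expectations, so if my spin control stays high, I will wash longer or revisit the medium.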